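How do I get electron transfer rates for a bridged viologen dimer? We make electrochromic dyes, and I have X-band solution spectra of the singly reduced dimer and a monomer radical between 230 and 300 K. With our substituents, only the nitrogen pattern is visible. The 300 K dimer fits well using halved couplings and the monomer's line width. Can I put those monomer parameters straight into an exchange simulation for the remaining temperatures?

Much of the apparent width in spectra like yours can be unresolved proton hyperfine structure, and electron hopping averages it. That contribution shrinks by up to √2, whereas your proposed simulation would hold it constant. You risk bad fits or overestimated rates.

Your 300 K match does not rule this out or put you in the fast limit. Finite hopping contributes roughly Δω²/(8k) to 1/T₂, with Δω the angular frequency difference between sites, and this can replace the width lost through proton averaging.

Start by comparing monomer and dimer near-infrared bands. EPR narrowing also occurs with coherent delocalization, where a hopping fit is inappropriate.

Next, make sure your monomer carries the bridge, and fit its resolved couplings. Run frozen-solution proton ENDOR on both radicals; Q-band Mims at 80 K is one option. If the spectra match, transferring the monomer couplings is reasonable.

Simulate those spectra before believing DFT, which can place excess spin on the bridge. If needed, fit the share of spin on the core while retaining the calculated pattern within each fragment. Recompute the tensors using distributed point dipoles and add contact terms, perhaps rescaled from DFT, since dipolar tensors have no isotropic part.

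Now give each site its nitrogens and largest isotropic proton couplings, acting only while the electron is there. About five protons is a starting point.

Do not reuse your old width, because that counts the protons twice. At every temperature, fit a new residual width to the monomer using the full model with negligible exchange. Hold it fixed and adjust only k for the dimer. The rates that worsen the root-mean-square deviation by 5% give your uncertainty.

Finally, measure a fully delocalized dimer of comparable size and omit temperatures where it broadens from any Eyring plot. This procedure rests on one porphyrin dimer and the bias direction is theoretical, so try your fits both with and without protons.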